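It is easy to mistake a ChIP-seq peak for bound protein. The method counts DNA captured by an antibody, but some sites supply extra DNA before capture, probably because they fragment readily. Captured reads must be judged against that starting supply.

Yeast run-on arrays, which label RNA as it is made, similarly flatter short genes, possibly because polymerases travel during labelling. An independent polymerase measurement shows how much of the length trend to remove. Neither raw signal is comparable between things with unequal baselines.

**Exercise**

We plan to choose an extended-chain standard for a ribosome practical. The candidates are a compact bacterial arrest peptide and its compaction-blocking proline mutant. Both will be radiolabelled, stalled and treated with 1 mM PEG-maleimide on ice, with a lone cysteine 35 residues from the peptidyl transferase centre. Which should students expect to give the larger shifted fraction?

**Solution**

The plan sets two raw signals side by side without asking how much each sample can give. A sample with a greater capacity for signal can win regardless of the property under test. Labelling corresponds to captured reads or run-on signal, and the chain's labelling level outside the tunnel corresponds to DNA supply or gene length.

The analogy cannot tell us which chain is favoured. It is a particular fact of this peptide that position 35 is exposed in both, and that wild type plateaus at 40–50% while extended variants reach about 25%. Expect wild type to shift more. Students equating weak labelling with compaction would pick the wrong standard.

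The correction here comes from the same assay. Give the class cysteines at 20, 25, 30, 35, 40 and 45, and have them express each value relative to that construct's plateau. The interval where labelling falls through half marks the protection boundary. Expect about 31–35 protected residues in the compact chain, and accept the mutant as the extended standard if it protects about 21–25.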